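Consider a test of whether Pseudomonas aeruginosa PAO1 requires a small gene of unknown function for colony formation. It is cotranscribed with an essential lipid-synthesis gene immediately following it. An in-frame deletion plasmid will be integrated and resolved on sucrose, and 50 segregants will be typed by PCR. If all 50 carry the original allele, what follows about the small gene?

The essential gene downstream is the telling detail, because a segregant is counted only if it still expresses that gene.

Let r be the fraction of resolutions producing the deletion, and s their colony recovery relative to wild type. The mutant fraction is f = rs/(rs + 1 − r), and the probability of seeing none is (1 − f)^50. Even a viable mutant at f = 0.02 is missed about a third of the time. Moreover, s could vanish through either loss of the target protein or reduced downstream expression. Zero therefore cannot establish essentiality.

We need another null allele that is selectable and could sustain downstream transcription, which suggests a co-oriented resistance cassette. Dispensable genes can accept one while resisting in-frame deletion. The basis is uncounted bench observation at lbcA in PAK, so treat it as a possibility in PAO1.

Build co-oriented aacC1 between 0.5 kb flanks alongside the deletion. Resolve both on 10% sucrose without gentamicin and type about 50 segregants each. Use any in-frame mutant after checking downstream expression. Failing that, try the retained cassette and complement with the small gene alone.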